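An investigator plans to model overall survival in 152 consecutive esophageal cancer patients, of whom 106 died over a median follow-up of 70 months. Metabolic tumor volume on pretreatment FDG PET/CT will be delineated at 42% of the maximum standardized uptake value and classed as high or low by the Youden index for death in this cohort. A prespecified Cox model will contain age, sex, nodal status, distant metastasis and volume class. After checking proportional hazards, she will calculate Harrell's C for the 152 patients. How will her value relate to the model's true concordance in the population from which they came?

Let's put the information available beside the amount of fitting. We have 106 deaths and about five coefficients, or roughly 21 deaths per coefficient. The predictors are prespecified, so there is no hidden search among variables.

We do use the outcomes twice, though, to choose the volume cut-off and fit the model, before scoring those same patients. Could that inflate C substantially? Neighbouring cut-offs classify nearly the same people, so the search costs roughly two or three extra degrees of freedom. That gives us seven or eight in effect. If the apparent C is around 0.68, plausible with nodal and metastatic status included, we might expect a model chi-square of roughly 40, of which noise supplies about a fifth. Because C grows roughly with the square root of that signal, we lose about a tenth or a little more of its 0.18 margin over chance, or roughly 0.02. To get inflation near 0.1, we would need far fewer deaths, many more candidate predictors or almost no real signal. The cut-off search is more damaging to the volume class's own hazard ratio and P value than to overall concordance.

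Next we can ask whether censoring leaves us short of comparable pairs. Harrell's C can drift with heavy censoring, but 70% of these patients have died and follow-up is long for esophageal cancer. Most pairs can be ordered, so this bias should be small.

Now we set those beside sampling error. With this many deaths, the standard error of C is roughly 0.03, as large as the expected optimism or larger.

We should therefore expect her value to be slightly optimistic, by roughly 0.01 to 0.03, but a reasonable estimate of the population concordance. An apparent 0.70 would suggest about 0.68, although chance could put the truth on either side. She can quantify the correction by bootstrapping, repeating both the Youden selection and the Cox fit in each resample.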